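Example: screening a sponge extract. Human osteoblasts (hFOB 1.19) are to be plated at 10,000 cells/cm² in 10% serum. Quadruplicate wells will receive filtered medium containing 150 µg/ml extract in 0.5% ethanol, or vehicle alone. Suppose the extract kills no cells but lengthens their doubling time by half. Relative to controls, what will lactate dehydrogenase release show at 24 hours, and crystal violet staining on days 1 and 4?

Lactate dehydrogenase stays inside cells until their membranes fail. Slower division does not release it, so the medium in both groups will contain only serum-derived enzyme and a little spontaneous leakage. Slightly fewer treated cells means slightly less leakage, a difference that the shared serum background will largely hide. The extract could absorb light or inhibit the enzyme, but the effect would need to be substantial to matter, and nothing given suggests it. An extract-only blank and a lysate spiked with extract would reveal it.

Crystal violet follows the attached cells. Medium and soluble extract are washed away, and the retained dye reflects biomass, approximately cell number. With doubling time multiplied by 1.5, treated cells complete two doublings for every three in controls. The treated-to-control ratio is therefore 2 raised to the power of minus n/3, where n is the number of control doublings. Taking a rough doubling time of 36 hours for hFOB 1.19 at its permissive temperature of about 34 °C gives 0.86 on day 1 and 0.54 on day 4. Any lag after plating will shrink the early difference.

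Crowding could narrow the later gap if controls stopped growing first. However, they would reach only roughly 60,000 cells/cm² by day 4, around confluence, so some compression is plausible, while erasing the gap would require them to stall much earlier.

Under normal proliferating conditions, lactate dehydrogenase release at 24 hours should be essentially the same as in vehicle controls. Crystal violet should be near control on day 1, roughly 85 to 95%, and clearly lower on day 4, roughly 55 to 65%, although staining rises over time in both groups. Together, these results would indicate slowed proliferation without cell killing.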